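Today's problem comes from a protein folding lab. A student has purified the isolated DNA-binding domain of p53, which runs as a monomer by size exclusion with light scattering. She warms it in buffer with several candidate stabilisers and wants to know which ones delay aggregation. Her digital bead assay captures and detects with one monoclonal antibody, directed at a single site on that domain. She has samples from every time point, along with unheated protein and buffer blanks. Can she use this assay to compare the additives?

Yes, she can. Ask yourselves what else in her tubes could hold two copies of that antibody at once.

If she were measuring full-length p53 in plasma, the answer would include its normal dimers and tetramers. Those are the probable reason that healthy people read high in a same-antibody sandwich. There you would try a detector for an epitope exposed by unfolding, and judge it on patient and control plasma.

But her construct lacks the tetramerisation domain, and she has seen that it starts as a monomer. Once a bead holds a monomer by its only site, the detector has nowhere to bind. Signal above background therefore requires molecules to have stuck together, which is the event she wants to follow.

So she goes ahead with her one antibody. She runs the blanks and unheated protein alongside the time course, dilutes the samples into the working range, and makes the routine check that the additives do not disturb the assay itself. Then she compares how quickly the signal rises with each stabiliser.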